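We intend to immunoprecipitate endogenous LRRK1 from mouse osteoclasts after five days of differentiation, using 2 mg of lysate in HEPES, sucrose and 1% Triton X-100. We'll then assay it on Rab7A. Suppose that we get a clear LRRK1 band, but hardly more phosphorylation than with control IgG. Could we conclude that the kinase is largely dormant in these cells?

That inference treats what comes out of the cell as unchanged by its removal. Yet an enzyme that was switched off beforehand and one impaired during extraction can give the same band and the same empty assay.

With LRRK1 overexpressed in human HEK293 cells, 1% Triton gives low activity despite normal recovery, for reasons still uncertain. The evidence is slim, and for endogenous mouse protein this is only a suspicion. If it holds, you could label a working kinase dormant.

Check by lysing matched cultures in Triton and in 0.3% CHAPS, which, like 1% digitonin, better preserves activity in HEK293 preparations. Wash without Triton, include recombinant LRRK1, and compare activity per unit of kinase. A higher value in CHAPS would implicate the lysis. Also blot cellular phospho-Rab7A, keeping Triton for that readout, since the milder detergents may halve its extraction.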